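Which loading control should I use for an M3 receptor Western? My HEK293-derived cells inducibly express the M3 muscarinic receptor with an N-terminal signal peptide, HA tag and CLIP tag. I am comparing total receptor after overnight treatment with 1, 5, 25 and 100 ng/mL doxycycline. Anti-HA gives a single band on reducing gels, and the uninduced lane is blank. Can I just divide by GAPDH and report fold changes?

GAPDH is fine within its linear range, but your numerator matters much more. With this kind of M3 construct, anti-HA can detect just the minor, non-N-glycosylated form and leave the main, mature form invisible, even in denatured samples. A blank uninduced lane shows specificity without showing that you see all the receptor. If the immature share changes with dose, your fold changes will be wrong too.

Rerun the series using anti-SNAP antiserum that cross-reacts with CLIP, heating samples at 60–65 °C rather than boiling. Add a parental lane and a lane induced in the continuous presence of about 6 µM tunicamycin.

On that blot, look for mature receptor around 110 kDa and a weaker band below it, both missing from parental cells. Tunicamycin should swap the upper band for a faster one. Subtract background and report (upper + lower) / GAPDH. Use upper / (upper + lower) to follow processing.

This is known only qualitatively, for one construct and one HA reagent. Probe the same lysates with both antibodies to test yours. Don't count on enzymatic deglycosylation as a fix, because direct masking by glycans is unproven.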